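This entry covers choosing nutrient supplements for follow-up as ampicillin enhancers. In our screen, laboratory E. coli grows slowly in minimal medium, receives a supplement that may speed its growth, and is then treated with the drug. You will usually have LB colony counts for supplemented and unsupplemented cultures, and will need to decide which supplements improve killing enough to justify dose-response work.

The usual approach ranks supplements by colony loss, which also credits them with deaths caused by plating. Rich agar can undercount wall-damaged survivors of fast growth by tens of times while counting slow controls accurately.

1. Wash samples taken before and after treatment, and restore their volume in their own medium, with supplement where used but without drug. This avoids a nutrient shift.
2. Make at least three tenfold series in that medium, continuing to sterility, because the estimate needs negative wells.
3. Incubate with little evaporation until no further wells grow. Reading early undercounts slow cultures, which may need a week.
4. Obtain the most probable number (MPN) from a table and divide treated by pretreatment counts, so that starting density drops out.
5. Plate each suspension too. Evidence on this bias is too narrow for a standard correction, so every condition needs its own MPN-to-colony ratio.
6. Rank by MPN if those ratios differ, since the error will not cancel. Add wells and independent cultures for close calls, because triplicate series are uncertain by about fivefold in each direction.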